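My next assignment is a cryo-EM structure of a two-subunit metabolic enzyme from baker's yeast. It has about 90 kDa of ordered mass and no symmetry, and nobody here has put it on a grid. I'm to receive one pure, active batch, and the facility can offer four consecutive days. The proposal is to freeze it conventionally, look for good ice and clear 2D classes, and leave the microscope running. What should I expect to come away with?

I can't promise a good map until I know which views the grids provide. Extreme preferred orientation occurs in a small human CDK–cyclin complex, truncated CDK11B–cyclin L2–SAP30BP. My enzyme has a different surface, so for me it is a risk to test. With any specimen, though, missing views can leave holes in Fourier space and smear the map, even when the protein is pure and the classes are clear.

So the most important change is to put a short screen ahead of the four days. I'll freeze conventional grids, keep some protein back, and record at least 500 movies with live 2D classification and 3D refinement. I'll examine the angular distribution and the directional Fourier shell correlation. Unevenness alone won't bother me, since even a complete ring of side views fills Fourier space. If coverage is adequate, I can simply collect.

If there are gaps, one thing to try is the 21-residue cryo-peptide published for the human complex. It is part of a workable preparation there, but the evidence is brief and doesn't establish what the peptide contributes. I shouldn't expect that complex's resolution to carry over either.

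To test it, I'll split one batch in a buffer that suits my enzyme and, on ice, add 200 µM peptide to one half. It must be that exact peptide, as similar length or lysine content is no assurance. In a single session I'll make at least two otherwise identical grids from each half. Then I'll take about 500 movies per grid in similar ice and repeat both coverage measurements at equal particle numbers.

If the plain grids prove adequate, I'll leave the peptide out. If only the peptide grids do, I'll collect on them and check any unexplained density for bound peptide. If neither does, I'll postpone the long run and try detergent, a support film, another construct or tilting, which are all equally reasonable.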